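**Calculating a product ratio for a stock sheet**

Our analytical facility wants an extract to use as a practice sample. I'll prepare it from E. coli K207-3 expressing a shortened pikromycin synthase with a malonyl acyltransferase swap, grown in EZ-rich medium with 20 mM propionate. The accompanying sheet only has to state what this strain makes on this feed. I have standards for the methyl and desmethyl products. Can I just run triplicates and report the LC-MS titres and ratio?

**Best answer**

The deciding detail is that your sheet describes one strain on one feed. Cultures of that strain on that feed measure exactly what you need, so yes, go ahead.

These cultures become misleading when someone uses them to decide whether the acyltransferase is any good. Malonyl-CoA supply limits desmethyl production in propionate-fed K207-3, and a usable domain in this synthase can give mostly methyl product. Anyone thinking of rejecting the domain should first add the malonate importer MatC and the ligase MatB and feed malonate, which can change the ratio over a hundredfold. Your sheet passes no judgement on the domain, so the ordinary procedure is right.

1. Start three overnight cultures, and dilute each 1:100 into EZ-rich medium.
2. Grow them at 37 °C until the OD600 is about 0.6, then bring them down to 18 °C.
3. Add 0.1 mM IPTG and 20 mM propionate, and shake for six days.
4. Extract all three in the same way, and run them alongside a calibration series for each product.
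5. Convert each peak area to a concentration with its own curve, allowing for any dilution or concentration during extraction.
6. Divide each titre in mg/L by that compound's molar mass in g/mol to get mmol/L. Then divide the desmethyl value by the methyl value for each culture.
7. Report the mean and spread of both titres and the ratio. If a product is undetectable, list it as below the detection limit and give that limit.

A large excess of methyl product would simply be a correct description of your extract. Put the host, construct, medium, feed, temperature and harvest time beside the numbers, and send the sheet to the facility.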